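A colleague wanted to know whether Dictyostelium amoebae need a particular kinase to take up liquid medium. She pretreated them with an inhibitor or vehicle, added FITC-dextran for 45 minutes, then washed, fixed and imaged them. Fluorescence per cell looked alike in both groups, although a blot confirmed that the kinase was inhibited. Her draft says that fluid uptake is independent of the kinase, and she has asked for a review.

The draft supports only unchanged net accumulation. Fluorescence records entry minus exit, and some cells expel over a third of their internalized fluid within five minutes. An inhibitor that slows both processes can leave a long pulse looking normal, and the blot cannot exclude this. Evidence for such masking comes from a fly cell line, so she must establish the timing in her amoebae.

Most importantly, she should repeat the assay with a 1-minute pulse of 1–2 mg/mL dextran, timing each dish individually. Adding 3-, 5- and 10-minute pulses, with total inhibitor exposure fixed at 30 minutes, will show whether the treated-to-control ratio drifts.

She should also measure exit. That means loading untreated cells for about two hours, washing, and chasing in inhibitor or vehicle, with frequent samples during the first five minutes. In both assays, 30 mM ammonium chloride after fixation prevents acid quenching of FITC from passing for loss.

An early deficit that fades, together with slower release, would mean that the inhibitor impairs both entry and exit.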